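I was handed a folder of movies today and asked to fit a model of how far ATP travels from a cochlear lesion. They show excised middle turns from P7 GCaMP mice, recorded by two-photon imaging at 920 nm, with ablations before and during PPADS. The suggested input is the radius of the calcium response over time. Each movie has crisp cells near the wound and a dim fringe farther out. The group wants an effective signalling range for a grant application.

The fitted range will depend mostly on that fringe, and I don't yet know that it is calcium. Lesioned cochlear epithelium can get brighter without GCaMP. Could I sort the two by recovery time or by the PPADS movies? No, because both last around a minute and both diminish with the drug. Fitting everything could overstate calcium spread.

Before fitting, I need ablations in indicator-negative littermates at the same age, turn, depth, power, gain and lesion size, including PPADS pairs at fresh sites. I'll ask for several animals, since the effect comes and goes. It is thinly documented, and I have no trustworthy amplitude to borrow.

For both genotypes, I'll subtract quiet background and plot ΔF against distance, using the 30 seconds before ablation as baseline. Ratios would exaggerate the dim controls. My radius will end where brightening stops following GFP-stained cells or stops clearly exceeding negative tissue. The PPADS reduction must exceed theirs too. Meanwhile, I can give the grant only the extent of a PPADS-sensitive fluorescence increase.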